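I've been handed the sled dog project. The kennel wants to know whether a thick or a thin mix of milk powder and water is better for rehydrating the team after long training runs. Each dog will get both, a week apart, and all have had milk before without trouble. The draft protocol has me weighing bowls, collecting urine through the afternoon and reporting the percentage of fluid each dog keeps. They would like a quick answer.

A quick intake-minus-urine figure would score diarrhoea as hydration. After hard running, the thick mix might be poorly absorbed, losing enough water in faeces to cancel or reverse any urine saving. Tolerating milk at rest doesn't exclude that. I'm extrapolating from limited human evidence, so I need to measure it.

I'll weigh every dropping after each mix and dry samples for water content. Then I'll subtract faecal water, urine and estimated evaporation, mainly panting, from water consumed, and compare each dog with itself.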